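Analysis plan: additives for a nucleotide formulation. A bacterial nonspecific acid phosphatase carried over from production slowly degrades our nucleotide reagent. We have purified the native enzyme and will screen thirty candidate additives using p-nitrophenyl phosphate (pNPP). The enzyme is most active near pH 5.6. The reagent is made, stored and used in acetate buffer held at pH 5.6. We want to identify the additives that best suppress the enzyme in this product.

Screening at the acidic optimum alone is a problem when inhibitors are wanted for other conditions, or for any condition, because a ligand that fails in acid may inhibit at pH 8. Here the product stays at pH 5.6 throughout its life. Inhibition at another pH would not protect it, so we will screen at pH 5.6 only.

1. Assays will use 50 mM sodium acetate at pH 5.6 with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. We will check that the additives leave the pH unchanged.
2. Starting from 15 nM enzyme and 1 mM pNPP, we will choose sampling times over which product accumulates linearly.
3. Each additive will be assayed in replicate at 100 µM, and at 1 mM where weak binding is likely and solubility allows. Every plate will carry vehicle controls and matching enzyme-free blanks.
4. Timed 60 µL samples will be mixed with 100 µL of 3 M NaOH to stop the reaction and develop the colour, then read at 405 nm.
5. Remaining activity will be the blank-corrected rate with additive divided by the blank-corrected vehicle rate. A hit must reproducibly lower this value beyond the scatter of the controls. Additives that have no effect or raise activity will be rejected for this product.
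6. Hits will be measured over a grid of substrate concentrations (S) and inhibitor concentrations (I). We will fit v = Vmax·S/[Km(1 + I/Ki) + S], compare it with alternative models, and report inhibition constants with their uncertainty.
7. Because pNPP is an artificial substrate, the strongest hits will be tested in the actual formulation by following loss of the nucleotide against an additive-free control.

The final ranking will rest on protection of the reagent, and the report will state that its conclusions apply at pH 5.6.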